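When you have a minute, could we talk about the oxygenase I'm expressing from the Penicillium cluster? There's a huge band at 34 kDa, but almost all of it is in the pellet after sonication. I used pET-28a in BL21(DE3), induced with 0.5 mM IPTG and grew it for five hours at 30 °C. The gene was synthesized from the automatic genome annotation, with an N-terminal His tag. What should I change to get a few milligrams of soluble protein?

I'd induce colder and more gently, but check the gene model first. Automatic fungal annotations often miscall introns or start codons, and no expression condition will rescue a missing piece of the fold. Align your protein with several characterized homologs, looking for gaps, insertions or odd ends, and check RNA-seq or cDNA if anything looks wrong.

If the sequence holds up, I'd work in this order:

- Grow to an OD600 of 0.6, cool the culture, and induce with 0.1 mM IPTG at 16 °C for 18 to 20 hours.
- Lyse in 50 mM HEPES, pH 7.5, with 300 mM NaCl and 10% glycerol. Use lysozyme and short pulses on ice, since unbroken cells and overheating both put protein in the pellet.
- If it remains insoluble, try a cleavable MBP or SUMO fusion, or coexpress GroEL/GroES from pGro7. Check that fusions stay soluble after cleavage.

Compare conditions in 50 mL cultures and run each supernatant over a little nickel resin, because binding reveals soluble protein that a crude gel hides. With expression this strong, even 5% soluble could give you a few milligrams from two liters.

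If all that fails, I'd try a close homolog or move to yeast before attempting refolding.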